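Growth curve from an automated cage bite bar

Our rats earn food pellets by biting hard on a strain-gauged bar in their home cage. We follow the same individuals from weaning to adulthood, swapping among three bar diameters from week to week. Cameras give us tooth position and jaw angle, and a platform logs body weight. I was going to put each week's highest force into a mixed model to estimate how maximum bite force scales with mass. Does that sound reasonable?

Every recorded bite is some fraction of the animal's peak, set partly by how far the jaw is from its best angle, and that angle may move during growth. Following the same rat does not hold it constant. Weanlings gape more around a given bar, yet could be closer to their optimum than adults, so one angle term for all ages could worsen the slope.

Offer all diameters within each weight band, and standardise forces for direction and tooth position. Estimate a force-angle curve per band, adding diameters until the peak is bracketed. Regress peak angle on mass, keeping a single value only if the data support it. Then compute f, the curve's height at the observed angle divided by its maximum for that mass. Model log(force/f) against log mass, with rat as a random effect. If f falls with mass, the exponent will rise, and if f climbs, it will drop.

Support for this shift comes from ants, and changing motivation could mimic it, so check that it repeats across your rats. If you can capture each rat's peak across gapes at every age, use those peaks without angle correction.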